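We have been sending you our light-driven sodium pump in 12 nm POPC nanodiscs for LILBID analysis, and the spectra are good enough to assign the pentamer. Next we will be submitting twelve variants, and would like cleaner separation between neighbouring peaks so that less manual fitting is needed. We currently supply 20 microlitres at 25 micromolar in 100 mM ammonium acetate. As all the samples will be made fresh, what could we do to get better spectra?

I would first check the scaffold mass. If your pump is KR2 or similar, its monomer is close to the 30 to 33 kDa of MSP1E3D1, so pump and scaffold combinations can overlap however clean the sample is.

1. Choose the scaffold and tags to maximise that mass difference, ideally to several kilodaltons. Cleaving the scaffold tag while keeping the pump tagged may be enough.
2. Try DMPG in place of POPC. It tends to leave fewer lipids on the scaffold, narrowing the peaks, whereas PC stays attached even with short chains, as in DMPC. The pump itself may not shed it as readily, and a new lipid can alter oligomeric state and function, so check its activity or photocycle.
3. Reduce the lipid background. Remove empty discs using the pump's affinity tag, then keep only the centre of the size exclusion peak. Avoid excess lipid during assembly, since bound lipid broadens the peaks.
4. Desalt thoroughly, using two spin column passes into fresh ammonium acetate, with no glycerol or imidazole. Try 20 to 50 mM alongside your usual 100 mM. Keep the pH near 7.5 and consistent, as acidity can destabilise the pentamer.
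5. Keep the present volume and concentration, since more protein is unlikely to sharpen anything.

Before making all twelve, send wild type prepared both the old and new ways, including POPC and DMPG versions, with matching empty discs and the exact construct masses. We can then compare them across laser energies and confirm that the pentamer survives.

I would avoid smaller discs, which leave somewhat less lipid on the scaffold but may not accommodate the pentamer.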